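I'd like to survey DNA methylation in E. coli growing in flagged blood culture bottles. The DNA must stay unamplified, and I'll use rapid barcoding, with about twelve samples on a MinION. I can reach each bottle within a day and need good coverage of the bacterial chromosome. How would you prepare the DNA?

Start from the fact that a crude mixture is heading for a sensitive device. Things that come along with a target can obstruct its detection, however much target there is. A protease digesting blood plasma, for example, is held back by small solutes in the plasma, and works better after dialysis.

For you, the pores are what could be obstructed. The particular surprise in this system is that removing host cells can make purity worse, giving extracts that rapidly kill pores, probably through carried-over contaminants. Coverage would fall, and methylated motifs could go unreported.

I would therefore skip host depletion. Growth in the bottle leaves human DNA at about a third of the sequence, so you stand to gain just 1.6-fold or so. Use an inhibitor-removal kit on 1–1.5 mL of broth, with no earlier washes or selective lysis. Read A260/230, and below 2.2 do a 1.8× bead cleanup and recheck. Use 200 ng of passing DNA per barcode, and strip out human reads before calling motifs.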